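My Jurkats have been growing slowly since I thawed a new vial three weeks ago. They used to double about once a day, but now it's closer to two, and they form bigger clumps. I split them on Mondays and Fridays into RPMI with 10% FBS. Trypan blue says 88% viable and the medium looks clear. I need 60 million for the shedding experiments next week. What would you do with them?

I'd test them for mycoplasma today and thaw an earlier vial alongside. Three weeks is plenty for recovery, and healthy Jurkats should be around 95% viable. There are three likely explanations.

1. They may be overgrowing between splits. At daily doubling, 300,000/mL on Monday would exhaust the medium before Friday, and they lag afterwards. Count just before splitting: above about 2 million/mL points to this. Splitting below 100,000/mL can also stall them. Keep them between 200,000 and 1 million/mL, feeding every two days.

2. Mycoplasma fits slow growth, extra clumping and clear medium. Run a PCR or luminescence test on medium that has been on the cells for at least 48 hours, and handle them separately meanwhile. If positive, discard them and their medium, and test the replacement too, since the frozen batch may carry it.

3. The medium may have changed, through a new serum lot or degraded glutamine. Make a fresh bottle with 2 mM glutamine or GlutaMAX and serum that is working for someone else.

Today, spin some at 150 g for five minutes to leave debris behind, then seed at 300,000/mL in old and fresh medium and count daily for three days. Break up the clumps by gentle pipetting first, or you'll undercount. Recovery in both flasks implicates the schedule, while recovery only in fresh medium implicates the bottle. If neither recovers, abandon that culture.

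For 60 million, aim for 100 mL at about 800,000/mL across two T175 flasks, which allows for washing losses. Starting from 10 million, that takes three days at normal speed or six at the current rate. A fresh vial usually needs seven to ten days, so also ask whether anyone has a clean culture growing.

I'd only use cells that test negative, double about daily and are back near 95% viable. Dying cells activate ADAM10 and ADAM17, raising baseline shedding, so a few days' delay is better than using them as they are.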